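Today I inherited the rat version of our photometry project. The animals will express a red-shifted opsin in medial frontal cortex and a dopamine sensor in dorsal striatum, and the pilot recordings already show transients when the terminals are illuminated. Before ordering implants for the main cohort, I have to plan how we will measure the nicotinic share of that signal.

These transients arise when light drives many cortical axons together, which can recruit cholinergic interneurons that excite dopamine axons. In mice, such release can withstand 10 mg/kg systemic mecamylamine even though visual responses fall steeply, yet local infusion removes over half. I'll therefore order optofluid cannulas, infuse at the recording site, and compare the fraction of the baseline peak remaining after drug and after saline within each rat. The mouse recipe, 2 µg/µL at 0.06 µL/min for 10 minutes, may not transfer, so I'll pilot it first.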